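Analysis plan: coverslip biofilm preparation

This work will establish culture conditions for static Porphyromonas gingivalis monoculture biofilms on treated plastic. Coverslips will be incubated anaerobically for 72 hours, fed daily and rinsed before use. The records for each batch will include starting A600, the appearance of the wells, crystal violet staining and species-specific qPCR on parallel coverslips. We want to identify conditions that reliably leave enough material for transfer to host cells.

Attached biomass in these cultures can fall as starting density rises, and dense inocula may leave no biofilm at all. We will therefore not interpret weak staining as a need for more cells. Our reference condition will be A600 0.01, which is enough to establish a biofilm through daily medium changes. The volume of washed stock will equal 0.01 times the final volume, divided by the stock A600.

Because evidence for the inverse relationship is thin and gives no cutoff, three independent cultures will each be seeded at 0.003, 0.01, 0.03, 0.1 and 0.3. We will subtract the crystal violet signal of a medium-only coverslip from each rinsed sample and select the density that consistently retains the most stain. The qPCR counts will serve only as a cross-check, since they include dead cells and extracellular DNA.

Bare coverslips in cloudy wells will be treated as probable attachment failures and repeated at a lower density first. Bare coverslips in clear wells will prompt checks of viability and anaerobiosis. Any change of strain, medium, surface or duration will require a new comparison.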